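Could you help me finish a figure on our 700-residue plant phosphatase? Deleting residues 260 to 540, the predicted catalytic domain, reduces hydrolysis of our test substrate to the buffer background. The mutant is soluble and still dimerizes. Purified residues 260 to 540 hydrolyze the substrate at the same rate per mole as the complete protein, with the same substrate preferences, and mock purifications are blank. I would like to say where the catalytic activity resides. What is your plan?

Go ahead and assign catalysis to residues 260 to 540. A big internal deletion can mislead when loss of function is the only evidence, because the cut may have disabled an active element next door. That is when you would need small deletions across the interval and its flanks. Your purified fragment, however, performs the whole reaction with both flanks absent, so the catalytic site cannot be in either of them.

1. Show the complete protein, deletion mutant, isolated domain and mock preparation from assays run side by side, with the three proteins at equal molar concentrations.
2. Use initial rates, and express each as (construct − blank)/(complete protein − blank). Plot the individual replicates so that readers can judge whether the mutant differs from background.
3. Include a gel of the preparations and your substrate comparison, which shows that the fragment keeps the original specificity.

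In the legend, state that this domain contains the phosphatase activity and is sufficient for it under your assay conditions. You need no further constructs for that claim.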